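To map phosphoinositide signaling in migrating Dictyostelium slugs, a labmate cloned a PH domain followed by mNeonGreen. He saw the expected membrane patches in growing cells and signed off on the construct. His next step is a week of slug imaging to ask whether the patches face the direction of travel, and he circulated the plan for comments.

The sign-off is premature. Fusions ending in mNeonGreen leave its C-terminus free and can go largely dark in slugs despite looking excellent during growth. He should substitute Achilles if the tag must remain last. If the domain accepts an N-terminal tag, he can build mNeonGreen-linker-PH, although that remedy is established only for Lifeact.

Reports of the fading are inconsistent, so he should first image both orientations beside the Achilles fusion under matched conditions, in growing cells and undiluted slugs. He should keep a version that holds its brightness and localizes correctly.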